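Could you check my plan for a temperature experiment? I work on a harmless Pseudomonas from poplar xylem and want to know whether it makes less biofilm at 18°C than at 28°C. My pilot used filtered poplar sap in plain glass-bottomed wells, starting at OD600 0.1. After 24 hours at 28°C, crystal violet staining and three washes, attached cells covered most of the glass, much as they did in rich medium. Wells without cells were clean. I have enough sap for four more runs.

The usual approach is to put sap in uncoated wells and stain whatever sticks. Its weakness is that some xylem bacteria barely attach to glass or plastic in sap, probably because the cellulose-rich vessel wall is missing. Such strains can look incapable of making biofilm until the surface is coated. Yours already covers most of the glass in sap and stays there through washing, so you have no such false negative to correct. Keep your plain wells.

Pool the sap so that every run receives the same material. For each run, grow an independent culture, adjust it to OD600 0.1 in sap, and divide it between the two temperatures, with cell-free blanks at both. After 24 hours, measure growth, remove the liquid, stain with 1% crystal violet for 25 minutes, and wash three times.

Photograph at least ten fields per condition and divide stained area by total area. Compare temperatures using the paired means from your four cultures. Report growth alongside coverage, because cooler wells may simply contain fewer cells.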